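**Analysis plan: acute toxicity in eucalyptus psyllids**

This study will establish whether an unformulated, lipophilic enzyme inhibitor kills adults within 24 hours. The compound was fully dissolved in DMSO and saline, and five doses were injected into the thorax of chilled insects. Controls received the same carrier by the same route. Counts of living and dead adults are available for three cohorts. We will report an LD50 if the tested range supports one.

Injection placed each dose beyond the cuticle. Missing surfactant can produce false negatives when lipophilic compounds are applied as surface droplets or leaf residues, but that delivery step is absent here, so no Tween-80 comparison is needed.

After verifying that fewer than 10% of controls died, we will adjust the treated proportion dead, T, for the control proportion, C, using (T − C)/(1 − C). We will fit mortality against log dose and report the injected LD50, confidence interval and vehicle. A flat response at control levels will be reported as no detectable lethality over this range.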